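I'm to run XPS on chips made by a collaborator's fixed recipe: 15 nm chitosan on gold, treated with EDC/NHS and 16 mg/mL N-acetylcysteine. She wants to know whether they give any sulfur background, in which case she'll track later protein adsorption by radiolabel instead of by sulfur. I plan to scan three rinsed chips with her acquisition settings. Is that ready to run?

Missing a trace is the usual worry, but I'll have the same sensitivity as she would. What catches my eye is a total with several possible sources, which misleads once it's attributed to just one. This much thiol may well displace the thin chitosan and bind the gold, so that coating loss masquerades as heavy grafting.

That mistake needs a claim about grafting, though, and her decision involves none. Sulfur on gold and sulfur on chitosan both add to the background she is asking about. However the signal divides between them, finding it sends her to the radiolabel.

The plan can go ahead as written. I'll scan the three chips and report whether total sulfur is detectable.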